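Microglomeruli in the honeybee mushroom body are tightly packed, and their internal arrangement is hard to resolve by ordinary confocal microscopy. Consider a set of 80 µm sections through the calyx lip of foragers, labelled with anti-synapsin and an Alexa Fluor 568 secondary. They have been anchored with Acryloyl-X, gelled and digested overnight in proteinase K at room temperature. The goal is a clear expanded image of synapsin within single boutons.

Stain these gels again before expanding them. Processing has removed some dye, and swelling will dilute the rest roughly thirty- to fortyfold, often leaving dim images. Despite digestion, fresh antibodies can still find targets and substantially improve the signal. Wash out the enzyme with PBS, apply anti-synapsin at 1:50, wash, and apply secondary at 1:250, giving each antibody two days at 4 °C. Wash once more and expand in water. The size of the gain is not well established, so judge it beside a once-stained gel and a control never exposed to primary.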